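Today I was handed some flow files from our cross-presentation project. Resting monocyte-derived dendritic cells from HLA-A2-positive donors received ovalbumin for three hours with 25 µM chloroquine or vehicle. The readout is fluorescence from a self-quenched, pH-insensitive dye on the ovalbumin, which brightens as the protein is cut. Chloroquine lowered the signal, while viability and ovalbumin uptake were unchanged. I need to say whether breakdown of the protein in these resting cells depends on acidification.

Chloroquine makes me pause when the endpoint is CD8 T cell activation. At this exposure it can reduce surface HLA-A2, and a saturating minimal-peptide control may hide that. In such an assay I would stain HLA-A2 before blaming processing.

Here, though, the light comes directly from cleaved ovalbumin. No peptide has to bind MHC-I or reach a T cell to be counted. Even a large drop in HLA-A2 would not account for this signal, so extra staining and a peptide titration would add nothing to the answer.

I'll do the ordinary analysis. I'll gate live single cells, subtract the fluorescence of cells given no ovalbumin, and divide the chloroquine value by the vehicle value within each donor. Then I'll summarize those paired ratios with a confidence interval. The existing controls already address reduced uptake and cell death.

My report will say that chloroquine reduces ovalbumin breakdown in resting cells, supporting a role for acidic compartments in its digestion. That answers the question, and I can write it from the files I have.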